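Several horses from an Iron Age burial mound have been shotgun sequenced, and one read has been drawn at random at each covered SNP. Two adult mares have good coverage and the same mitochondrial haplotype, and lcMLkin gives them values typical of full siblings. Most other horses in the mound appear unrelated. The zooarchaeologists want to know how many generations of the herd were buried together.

Map the mares' sharing along each chromosome before counting generations. An overestimated unshared fraction, k0, can make dam and foal resemble sisters even with good coverage. Its frequency in horses is unknown, but inheritance supplies a test.

Let b be the mismatch rate between unrelated horses. Where two animals share one chromosome copy by descent, both random reads come from it with probability 1/4, so mismatch is 0.75b. Where they share both copies, the reads come from the same one half the time, giving 0.5b.

A foal inherits one maternal copy everywhere, so the pair's autosomal profile stays at 0.75b. Sisters share zero, one or two copies in long blocks, in proportions 1:2:1. Their mean is (b + 1.5b + 0.5b)/4, also 0.75b, so look for the blocks.

Widen 1 Mb windows until sqrt(p(1−p)/n), for n SNPs and mismatch p, is well below the 0.25b step. Seek confirmation from shared segments, using tools validated for horses and expecting nearly complete sharing versus three quarters. Prefer agreeing checks to k0, and otherwise leave the type open. Inspect runs of homozygosity, since this derivation assumes no inbreeding.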